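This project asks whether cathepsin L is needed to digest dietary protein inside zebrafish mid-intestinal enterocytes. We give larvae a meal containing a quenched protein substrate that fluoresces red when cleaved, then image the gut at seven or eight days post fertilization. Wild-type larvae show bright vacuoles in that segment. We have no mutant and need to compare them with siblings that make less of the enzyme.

Deliver standard morpholino through the water. Oligo injected at fertilization is largely spent by this age, and gavage or cell-penetrating groups are unnecessary for these cells. Their pinocytosis brings in enough to act, even if some remains in endosomes.

1. **Prepare a 20 µM bath.** Use 60 nmol in 3 ml of fish water. Make a matched control bath to reveal nonspecific effects.
2. **Transfer siblings on day 6.** Allow at least 24 hours before feeding so that existing enzyme can decline. If it proves stable, allow about 48 hours.
3. **Keep the oligo present during the meal and until imaging.** We cannot assume that the effect survives washout.
4. **Map uptake in spare larvae.** Fluorescein-tagged oligo should coincide with histochemical staining after a two-hour soak in 10 mg/ml horseradish peroxidase, which identifies the pinocytic region. Flow cytometry should place it in cytokeratin-positive epithelium, with macrophages and neutrophils negative.
5. **Score red vacuoles within that region only.** Knockdown cannot be assumed in the anterior gut or other organs.
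6. **Determine how much expression was lost.** Experience with this method is limited to a few genes. For a splice blocker, pool 50–100 intestines, sort the fluorescein-positive cells, and compare them with tagged controls by quantitative RT-PCR. Sorting stops unaffected cells from hiding the change. A translation blocker requires a protein measurement.
7. **Run an anti-GFP control in GFP fish for 48 hours.** Partial dimming shows that delivery works. Use untagged oligo to avoid adding green signal, and subtract area times mean background from integrated density.
8. **Test specificity.** Use a second, independent oligo and a dose series spanning 20 µM, since one oligo can mislead.
9. **Feed fluorescent microspheres to a parallel group.** Reduced intake or altered transit could mimic poor digestion.
10. **Treat normal digestion as inconclusive.** Some enzyme will remain, and removing it all requires a genetic approach.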